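Can an inventory miss its commonest item? The first nCounter human microRNA panel can overlook miR-124 even in induced neurons where it outnumbers all other microRNAs. Nobody knows why, and it takes another method, such as quantitative PCR, to expose the hole.

Probe-based single-cell assays have a milder problem. Probes aimed at the same RNA can give vastly different counts, perhaps because some sites are less accessible, so genes with weak probes read low. The mechanisms may differ, but both instruments report certain sequences far better than others.

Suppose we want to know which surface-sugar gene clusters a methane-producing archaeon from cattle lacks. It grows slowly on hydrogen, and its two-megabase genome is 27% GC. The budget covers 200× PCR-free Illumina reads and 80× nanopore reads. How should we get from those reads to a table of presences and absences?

An empty cell in that table means something only if the sequence could have been recovered. Where recovery depends on composition, the same stretches go missing on every attempt. Here the short-read library could be the panel with a hole, and AT-rich clusters the overlooked targets. We might announce the loss of a pathway that the organism still has.

In bacteria with extreme GC content, assemblers that begin with short reads can omit whole clusters despite ample long reads, probably through library bias. Findings vary between laboratories, and for an archaeon this is only a suspicion. To settle it, assemble the long reads independently and polish with short reads, which adds little if the chemistry is R10.4. Build a hybrid too, and align their nucleotide sequences. Enter "absent" only where raw long reads confirm the long-read assembly's verdict.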